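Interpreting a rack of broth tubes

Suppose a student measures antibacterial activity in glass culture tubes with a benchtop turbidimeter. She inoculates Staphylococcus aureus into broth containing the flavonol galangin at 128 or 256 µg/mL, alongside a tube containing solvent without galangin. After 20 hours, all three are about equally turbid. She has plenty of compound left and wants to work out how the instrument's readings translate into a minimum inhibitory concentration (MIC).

Set up tubes in twofold steps from 8 to 512 µg/mL, and measure all of them before calling galangin inactive. The reason follows from how a reading arises.

At concentration c, turbidity is approximately T(c) = B(c) + G(c), where B comes from broth and compound, and G comes from bacteria. A matching cell-free tube supplies B(c). Uninhibited growth is S − M, the solvent control minus the medium blank. Provided every culture contains equal solvent, it follows that

Percent inhibition I(c) = 100 × [1 − (T(c) − B(c))/(S − M)].

Nothing in this expression connects one concentration to another. Deducing failure at 32 from failure at 128 requires the extra premise that inhibition never falls as dose rises. Some flavonols violate that premise in S. aureus, allowing growth again at only two to four times the MIC. Her tubes thus establish only "no inhibition at 128 or 256 µg/mL after 20 hours; MIC not determined."

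Dropping the premise determines the procedure.

1. An active interval may cover just one or two dilutions, so the spacing must stay twofold.
2. Other flavonols need high doses or kill without regrowth, so each compound needs the whole range.
3. A mean or a forced sigmoid can conceal an isolated peak, so any single I(c) of roughly 50% or more merits follow-up.
4. The MIC is a minimum, so follow-up should span 2–512 µg/mL and continue downward if the weakest tube is inhibited. State the lowest reproducibly growth-free concentration and any growth above it. "MIC > 512" requires growth in every tube.
5. A misfilled tube can mimic reversal, and an endpoint can hide delayed growth, so repeat reversing series with hourly OD600 readings for 24 hours.

This argument needs reversal only to be possible. Support for it is narrow and results vary between laboratories, even for one compound, so let those repeats decide for your strain.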